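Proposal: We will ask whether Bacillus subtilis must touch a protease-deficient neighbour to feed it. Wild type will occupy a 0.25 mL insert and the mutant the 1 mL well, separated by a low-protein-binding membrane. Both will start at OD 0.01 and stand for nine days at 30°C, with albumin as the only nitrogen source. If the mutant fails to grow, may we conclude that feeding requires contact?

Review: Many readers will suspect that protease sticks to the membrane, but your low-binding material makes that unlikely. I would look instead at how heavily recipients outnumber donors. A donor lives on the same digestion products that it shares, and a crowd of recipients probably leaves it too few to establish itself.

Equal densities in these volumes make 80% of your cells mutants. In Bacillus on albumin, that can stop measurable growth on both sides. You could therefore infer that nutrients cannot cross when their crossing was the very reason for failure.

So the conclusion would not follow. Measure the donor too, and compare it with donors facing cell-free medium, which should grow better if the mutant is suppressing them. Add the reversed placement, where 20% mutants should permit rescue. Since other labs see mixed outcomes, including delayed or improved growth in other species, also vary inoculum ratio and albumin concentration within one layout, and let each culture level off before scoring it.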